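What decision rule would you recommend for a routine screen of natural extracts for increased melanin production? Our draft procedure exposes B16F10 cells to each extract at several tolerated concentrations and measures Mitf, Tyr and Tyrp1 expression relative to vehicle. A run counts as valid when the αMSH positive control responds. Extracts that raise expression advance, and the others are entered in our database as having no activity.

That rule would file extracts that heighten the response to αMSH together with those that do nothing. Keratinocytes deliver this signal in skin, but a monoculture goes without it. A valid run offers no protection, because only the control wells receive the hormone.

Build a priming condition into the procedure. From an αMSH series spanning 0.02 to 20 nM, select the top dose that changes neither expression, tyrosinase activity nor pigment, expecting something near 0.2 nM. Test every extract for 72 hours both with and without it, and include priming-only wells on each plate. When space is tight, run the primed condition first.

Judge primed extracts against priming alone and unprimed extracts against vehicle. Your database can then distinguish direct inducers, potentiators that work only when primed, and extracts negative both ways. Any negative lacking a primed test stays pending. Verify hits with tyrosinase and melanin assays, and consider HaCaT co-culture as a second, possibly less sensitive, model.

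The evidence behind priming is narrow, so track how often it changes your own calls.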